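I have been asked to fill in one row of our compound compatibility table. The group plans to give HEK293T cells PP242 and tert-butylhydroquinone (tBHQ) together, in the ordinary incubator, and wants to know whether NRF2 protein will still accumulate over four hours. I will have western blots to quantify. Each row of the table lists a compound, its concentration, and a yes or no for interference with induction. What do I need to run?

PP242 and NRF2 together make me pause. In HEK293T cells at normal oxygen, this compound prevents drug-induced NRF2 accumulation, although Torin1, rapamycin and withdrawal of serum and amino acids leave it intact. Someone using PP242 alone could wrongly conclude that mTOR is essential. Labs do not all get the same result, so I should measure the effect in our cells before entering anything.

But my row asks only whether this compound, at this concentration, interferes. The answer would be the same whether it acted through mTOR or through something else. Other inhibitors could not change the entry, so a replicated comparison with vehicle will do.

First, I will seed cells at equal density for four conditions: vehicle, vehicle with tBHQ, PP242, and PP242 with tBHQ. I need both conditions without tBHQ so that a shift in baseline does not pass for a change in induction.

Second, I will use the PP242 concentration and timing that the group intends to use, with the same amount of solvent in every well. All plates will share one incubator.

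Third, I will harvest after four hours of tBHQ and lyse promptly, since NRF2 turns over quickly. I will blot NRF2 and a loading control, keeping exposures below saturation.

Fourth, I will divide each NRF2 signal by its loading control. Induction is the normalized value with tBHQ minus the value without it, calculated separately for vehicle and PP242. The vehicle pair must show a clear rise for the comparison to mean anything.

Finally, I will repeat this on three separate days and compare the two induction values across repeats. If PP242 consistently reduces or prevents the rise, I will enter yes, and if induction matches vehicle, I will enter no. The entry will name PP242 and its concentration. I am going ahead with the four conditions.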